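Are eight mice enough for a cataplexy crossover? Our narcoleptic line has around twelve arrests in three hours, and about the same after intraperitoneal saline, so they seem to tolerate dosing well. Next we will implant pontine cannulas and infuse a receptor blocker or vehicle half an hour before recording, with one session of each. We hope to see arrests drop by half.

Probably not. Intraperitoneal saline spares arrests, but pontine cannulation plus a fresh vehicle infusion can wipe out roughly 95% of them. Plan on about 0.6 per control session, with many zeros. Eight mice could reveal a very large increase from there, whereas detecting a halving would take eighty or more.

The evidence is slim, so record a few mice before surgery, after recovery, and after vehicle. If counts collapse, pilot ways to raise them, such as habituation or remote infusion (both untested), before trying your blocker.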